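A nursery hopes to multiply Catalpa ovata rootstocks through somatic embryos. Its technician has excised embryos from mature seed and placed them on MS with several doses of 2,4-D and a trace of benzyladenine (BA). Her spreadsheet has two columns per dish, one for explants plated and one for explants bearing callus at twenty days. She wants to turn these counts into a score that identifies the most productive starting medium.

Each callus counted is green, yellow or brown, so total frequency is G + Y + B. Final yield, however, is Gg + Yy + Bb, where each lowercase letter is that type's chance of becoming embryogenic. If brown tissue dies, b is zero, and B raises her score while contributing nothing.

In the related Catalpa bungei, mature embryos on 2,4-D with little cytokinin tend to supply only that dying class. The productive route begins with green, compact callus. She should therefore record colours separately and add this sequence, with hormones in mg/L:

1. MS with 1.5 BA and 0.2 naphthaleneacetic acid (NAA), in darkness, gives the green fraction G.
2. DKW with 2.0 BA, 1.0 zeatin and 0.1 NAA, in light, turns a fraction p yellow-green.
3. Returning to MS, at 1.5 strength with 1.5 BA, 0.2 zeatin and 0.1 NAA, makes a fraction q of those embryogenic.

Thus g = pq, and this route scores Gpq, plausibly a few percent. Support comes from one C. bungei genotype, so she must measure these fractions in C. ovata, following any healthy yellow callus too.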